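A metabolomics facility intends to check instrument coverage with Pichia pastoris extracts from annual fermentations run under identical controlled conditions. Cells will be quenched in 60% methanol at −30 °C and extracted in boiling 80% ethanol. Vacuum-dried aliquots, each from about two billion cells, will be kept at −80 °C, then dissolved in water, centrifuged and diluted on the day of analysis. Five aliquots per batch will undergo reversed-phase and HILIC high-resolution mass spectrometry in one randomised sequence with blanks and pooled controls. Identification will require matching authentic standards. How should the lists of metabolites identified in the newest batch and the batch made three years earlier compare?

Which metabolites an extract contains depends mainly on the strain, growth conditions and extraction, and all of these are held constant. Running both batches in one randomised sequence also gives them the same instrument conditions.

The remaining difference is age, so could three years of storage remove compounds from the older list? Boiling ethanol inactivates most enzymes, drying removes the water needed for hydrolysis, and −80 °C makes residual chemistry very slow. A compound would also have to fall below its detection limit to leave the list. With about two billion cells per aliquot, most routinely identified metabolites could lose half their signal and still match their standards. Labile species such as NADPH or reduced thiols may shift in level, but that should barely affect overall coverage.

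The two lists should therefore be nearly identical, sharing the same amino acids, nucleotides, organic acids, sugar phosphates and common cofactors. Peak intensities will vary somewhat between fermentations, and the few mismatches should mostly be compounds already near the detection limit.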